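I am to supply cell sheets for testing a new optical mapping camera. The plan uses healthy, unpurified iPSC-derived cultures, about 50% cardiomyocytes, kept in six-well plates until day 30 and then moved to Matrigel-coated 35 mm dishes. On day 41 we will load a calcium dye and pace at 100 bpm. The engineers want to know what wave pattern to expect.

The recording is tightly specified, but the month before transfer is being treated as mere storage. Cells don't arrive at a procedure blank, and their previous culture can decide how they respond. Diatoms grown with a little rich broth give more colonies after bacterial DNA delivery than equal numbers grown without it, possibly because their physiology has changed.

So what does that month do to my cells? The algae can't tell me. What I know of these mixed cultures is that, from around day 20, they tend to reassemble after dissociation as badly linked clumps, for reasons nobody has established. I should expect slow, broken waves and perhaps dropped beats, which the engineers might blame on their camera.

I can keep the recording age, because age at dissociation has its own effect. I'll replate on day 15, in the middle of the day 12-18 window, using about five minutes of TrypLE at 37°C. The sheets need at least ten days to recover, and mine will stay in their final dishes for 26.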